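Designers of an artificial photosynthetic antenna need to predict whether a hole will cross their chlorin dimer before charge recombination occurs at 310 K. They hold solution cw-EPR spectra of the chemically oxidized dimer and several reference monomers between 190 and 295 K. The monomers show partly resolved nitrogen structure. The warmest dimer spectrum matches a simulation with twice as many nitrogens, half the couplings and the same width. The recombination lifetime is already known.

The prediction requires extrapolating the hopping rate k, which we can derive from how the spectrum forms.

Each molecule has some arrangement of nuclear spins. With the hole on site A, its resonance offset is ωA = Σaᵢmᵢ, summed over that site's nuclei with couplings in angular frequency units. Site B likewise gives ωB. Hopping switches between these frequencies, and near the fast limit it leaves a line at their mean, with added broadening 1/T₂ ≈ (ωA − ωB)²/(8k).

Those sums include protons, whether resolved or not. Averaging two independent sums halves their variance, so the proton envelope narrows by up to √2. This narrowing can offset the added broadening. The warm spectrum can therefore look fully averaged with an unchanged width while k is still finite. Treating protons as fixed width makes simulations too broad at the true rate.

The procedure follows from this.

1. Fit the resolved couplings of the monomer that includes the linker.
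2. Obtain the missing terms from frozen-solution ¹H ENDOR. Matching monomer and dimer spectra justify transferring couplings.
3. Test DFT couplings by simulating the ENDOR. If the linker carries too much calculated spin, fit the core's spin fraction, preserving each fragment's pattern, and recalculate tensors with distributed point dipoles. These are traceless, so add contact terms, such as rescaled DFT values.
4. Include the largest isotropic proton couplings with nitrogen in both sums.
5. Refit the monomer's residual width at each temperature using this model with negligible exchange. Otherwise, the protons count twice.
6. Fix those widths and fit only k, bounding it where the root-mean-square deviation rises by 5%.
7. Discard temperatures where a similarly sized, fully delocalized dimer shows tumbling broadening. Extrapolate ln(k/T) against 1/T to 310 K, and compare 1/k with the recombination lifetime.

This derivation assumes hopping, so compare monomer and dimer near-infrared bands for signs of coherent delocalization. The cancellation and bias are theoretical inferences with little experimental testing, and fitting with and without protons will show their importance here.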